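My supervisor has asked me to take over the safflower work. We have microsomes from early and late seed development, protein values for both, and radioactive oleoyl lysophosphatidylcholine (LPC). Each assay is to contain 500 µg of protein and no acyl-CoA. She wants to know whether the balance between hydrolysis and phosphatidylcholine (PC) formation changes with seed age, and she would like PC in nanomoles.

Most people would start by giving every tube the same generous dose of LPC. But a large excess can make free fatty acid the main product and hide transacylation to PC. If my preparations contain different amounts of their own LPC, I might even mistake a dosing effect for an age effect.

My first job is therefore to measure both pools. I'll separate lipid extracts by thin-layer chromatography, convert each LPC band to methyl esters, and quantify them by gas chromatography with an internal standard. Multiplying nmol/mg by 0.5 mg gives E, the pool per tube. At about 14 nmol/mg, I'd expect around 7 nmol. Each preparation gets a dose, A, equal to or slightly under its own E. If I need more counts, I'll use hotter stock.

I'll sample over about 15 minutes at 30 °C. Support for the dose effect is thin, and its threshold and cause are unknown, so I'll include 0.5, 1, 2 and 5 times E.

The plates must resolve diacylglycerol, which probably forms from new PC and could hold a sizeable part of its label. I'll run them halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry them, and run them fully in heptane/diethyl ether/acetic acid (70:30:1).

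Calling PC plus diacylglycerol counts T and fatty acid counts H, I'll compare T/(T + H) between ages. PC formed is approximately T/(2S), where S is stock specific activity times A/(A + E), assuming both LPC sources mix and react alike. Skipping that correction would roughly halve my amounts.

To confirm the route, I'll digest the PC with phospholipase A2. Similar labelling at both positions supports transacylation, whereas label mostly at sn-1 suggests residual acyl-CoA. Choline-labelled LPC should give labelled PC and glycerophosphocholine, while labelled phosphocholine would point to phospholipase C making diacylglycerol.

My conclusions will cover partitioning in vitro, and won't establish maximal rates or flux in living seeds.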